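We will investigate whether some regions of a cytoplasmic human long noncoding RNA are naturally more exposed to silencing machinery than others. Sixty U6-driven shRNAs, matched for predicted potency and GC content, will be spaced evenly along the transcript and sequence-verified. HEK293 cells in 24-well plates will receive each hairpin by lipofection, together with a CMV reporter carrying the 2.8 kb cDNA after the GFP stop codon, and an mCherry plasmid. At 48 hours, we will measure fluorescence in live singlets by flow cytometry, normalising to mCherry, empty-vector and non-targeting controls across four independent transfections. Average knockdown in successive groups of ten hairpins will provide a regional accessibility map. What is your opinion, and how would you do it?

Several ordinary sources of variation are already handled. The mCherry plasmid accounts for transfection differences, and the non-targeting hairpin reveals general effects of shRNA expression. Potency predictions are imperfect, but matching them and averaging ten hairpins should reduce individual differences in processing and loading. Each bin spans roughly 470 nucleotides, which is adequate for a broad regional question.

The harder issue is which RNA you are mapping. Placed after GFP, the sequence becomes the long 3′ UTR of an abundant, translated messenger RNA. Its folding can change, the proteins that normally coat it may be absent or outnumbered, and it may occupy a different part of the cytoplasm. A region protected in the native RNA could therefore be exposed in the reporter. Ribosomes should not traverse the insert, but a long 3′ UTR can attract UPF1 and other decay factors, changing its protein coat further.

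Position adds a related bias. Silencing, particularly through miRNA-like repression, can work better near the ends of a long 3′ UTR than in the middle. Cryptic splicing or polyadenylation could also remove target sites while leaving GFP intact, making a whole region appear protected. These effects are shared by neighbouring hairpins, so averaging would preserve them and could produce a smooth, reproducible map that reflects the construct.

I am fairly confident that the reporter alone risks misrepresenting natural accessibility. I would keep the hairpins and make one change: use knockdown of the endogenous RNA as the primary readout. Deliver them without the GFP reporter into cells that naturally express the transcript, using HEK293 if it does, then sort mCherry-positive cells and measure cytoplasmic RNA by RT-qPCR. The assay should use amplicons near both ends and in the middle, so that lingering cleavage fragments are less likely to mimic protection.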